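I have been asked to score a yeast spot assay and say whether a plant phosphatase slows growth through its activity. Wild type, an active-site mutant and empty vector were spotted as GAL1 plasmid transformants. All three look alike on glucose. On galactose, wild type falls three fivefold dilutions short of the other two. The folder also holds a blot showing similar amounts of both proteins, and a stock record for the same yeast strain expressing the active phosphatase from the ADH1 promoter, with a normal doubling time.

Can I use glucose as my loading check? That goes wrong when an enzyme is so potent that GAL1 leak already inhibits growth, while induction may stop even a weakly active mutant. The useful comparison then lies on glucose. But these cells tolerate constitutive expression from ADH1, which far exceeds that leak, and the mutant tolerates full induction. I will score galactose against the vector as usual. Three steps give 5^3, or roughly a 125-fold difference. With protein levels similar, I will report that the inhibition depends on catalysis.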